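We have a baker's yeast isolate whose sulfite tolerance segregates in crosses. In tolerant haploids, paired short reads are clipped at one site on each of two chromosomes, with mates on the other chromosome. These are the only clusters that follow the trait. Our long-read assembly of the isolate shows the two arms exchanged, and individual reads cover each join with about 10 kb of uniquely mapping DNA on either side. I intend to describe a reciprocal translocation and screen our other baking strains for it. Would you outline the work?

Your interpretation is sound. I would hesitate if the chromosomes were linked only by short alignments, because reads from sequence absent from a reference can gather on a matching repeat and make an untouched site look broken. Here, continuous molecules tie both joins to long stretches of unique DNA, which establishes the exchange directly.

Start by aligning the two rearranged contigs to the reference and recording the position and orientation of each join, including any bases shared by the partners. Then check whether either join disrupts a gene or gives it a different promoter.

For the screen, place a primer on each side of each original site. Those four primers can be paired to detect the two normal chromosomes and the two translocated ones. Run all four reactions on every strain, since baking strains are often polyploid and may hold both arrangements. Include your tolerant and sensitive parents as controls.

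Finally, compare the genotypes with growth on sulfite, and test any affected gene functionally before attributing tolerance to the translocation.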